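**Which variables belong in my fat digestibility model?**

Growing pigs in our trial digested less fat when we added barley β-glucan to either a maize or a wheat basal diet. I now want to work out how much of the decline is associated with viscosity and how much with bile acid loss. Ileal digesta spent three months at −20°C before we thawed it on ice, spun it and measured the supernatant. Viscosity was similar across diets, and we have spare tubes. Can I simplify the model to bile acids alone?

**Best answer**

Remeasure viscosity before dropping it. Freezing and gentle thawing can erase practically the entire β-glucan signal, probably because the polymer aggregates and fails to redissolve. Your model could then credit bile acids with an effect that belongs to viscosity. Heating can raise such readings tenfold to over a hundredfold.

1. Thaw and mix the spare tubes, keeping some whole digesta back.
2. Spin at 12,000 × g for 10 minutes and divide each supernatant in two.
3. Seal one half, hold it at 80°C for 10 minutes, then mix and cool it. Leave the other unheated. Do this for the controls too, since heat alone can roughly double their viscosity.
4. Read both halves at one temperature and shear rate, such as 20°C and 129 s⁻¹, with a cone that accommodates much thicker samples.
5. Report both readings. Within each basal diet, calculate the effect as heated β-glucan viscosity minus heated control viscosity. Analyze viscosity after log transformation or with a gamma model and log link.

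Before the full run, compare heating before and after spinning on a few samples, then stick to one order. Spinning first may discard aggregates, whereas heating first may extract polymer that never dissolved in the pig. Also add lichenase to a heated, cooled aliquot. A drop toward control values points to β-glucan. If you can get fresh digesta, read it, freeze it, and divide the later heated and unheated readings by the fresh one to estimate recovery. These checks follow from an unproven mechanism and have not been validated.

Then refit with log heated viscosity as a predictor. Describe it as recoverable thickening capacity, because it may differ from viscosity in the gut and excludes insoluble particles. It can support an association with fat digestibility, but cannot establish exactly what share viscosity caused.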